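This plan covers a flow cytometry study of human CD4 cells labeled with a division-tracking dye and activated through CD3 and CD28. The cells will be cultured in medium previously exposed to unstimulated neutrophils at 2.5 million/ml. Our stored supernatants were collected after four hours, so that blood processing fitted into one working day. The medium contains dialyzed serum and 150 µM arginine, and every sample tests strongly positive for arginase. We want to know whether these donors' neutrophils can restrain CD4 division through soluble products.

A quick run of the stored samples could wrongly conclude that these neutrophils cannot suppress, while a prediction from arginase alone would probably get the samples' effect backwards. Four hours is ample for release of a small T cell stimulant, which takes only minutes. Arginase generally needs two to three days of conditioning to outweigh it, and enzyme carried into the CD4 culture may act too late. We therefore anticipate extra dye dilution in the stored samples and will add later collections.

1. Condition fresh medium for half an hour and for one, two and three days, at densities spanning 0.25 to 5 million neutrophils/ml.
2. Split each preparation at the outset, giving half 1 mM nor-NOHA to block arginase. Include plain medium, inhibitor alone, arginine-free medium and unactivated CD4 cells.
3. Assay arginine on collection and again when the CD4 culture ends. The second value also reflects consumption by T cells.
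4. Acquire all samples after the same activation period, gating on live, single CD4 cells. Use the unactivated cells to locate generation zero.
5. Divide the events in generation i by 2^i to obtain precursor numbers, P(i). Calculate the division index as Σ[i × P(i)] / ΣP(i), and express it relative to that donor's activated cells in plain medium.
6. Plot this ratio against conditioning time for each density. The blocked curve shows the stimulation available, and its distance from the unblocked curve shows what arginase removes.
7. Where the ratio falls below one, test rescue with 500 to 1,000 µM arginine, expecting it to exceed control.

Suppressive ability will be judged from the denser two- and three-day cultures. Support for the exact timing is thin, so we will report our own crossover. We will also compare complete serum, since the unidentified stimulant could be a nutrient that dialyzed serum lacks.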